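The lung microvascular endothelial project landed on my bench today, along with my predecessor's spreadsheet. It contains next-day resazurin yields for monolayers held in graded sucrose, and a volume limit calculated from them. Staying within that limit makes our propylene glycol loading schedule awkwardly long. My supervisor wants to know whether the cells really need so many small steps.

What did that spreadsheet actually measure? It captured shrinkage plus anything else sucrose does. Leaving out extra ions sounds cleaner, but endothelial monolayers can fare worse in sucrose than in nominally equivalent NaCl. Not every lab sees this, so I have to find out here.

First I'll audit the recipes. Sucrose adds roughly m(1 + 0.095m) Osm/kg at molality m, so ideal calculations would have made the bottles stronger than labelled. NaCl adds about 1.85m to 2.0m.

Then I'll repeat the sucrose run alongside matching salt solutions, with one base buffer and measured osmolalities. I'll use 15-minute exposures and 24-hour recovery, normalizing each well to its own baseline and then to isotonic wells washed the same way.

If both decline together, shrinkage is the likely culprit. If sucrose declines first, I'll look for lifted cells and flag the old number as solute-dependent. That still wouldn't justify adopting the friendlier salt curve, since salt entry might lessen shrinkage. My working limit will sit where both remain healthy, and I'll test the whole loading and removal sequence before promising fewer steps.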